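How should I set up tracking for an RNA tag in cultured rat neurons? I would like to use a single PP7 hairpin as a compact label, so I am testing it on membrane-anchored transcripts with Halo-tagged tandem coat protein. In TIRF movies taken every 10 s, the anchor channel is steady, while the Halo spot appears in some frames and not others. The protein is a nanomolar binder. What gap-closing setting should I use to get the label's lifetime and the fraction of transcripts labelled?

Use as little gap closing as possible, and shorten your frame interval. Those gaps may well be real. In live cells this protein can stay on a hairpin for just three or four seconds, and the hairpin is then occupied again. Closing gaps would splice different proteins into one long lifetime.

Drop to about 1 nM Halo ligand and take 100 ms exposures roughly three times a second. Split traces into on and off periods. For exponential visits, estimate τ by summing each visit's time beyond your minimum detectable duration and dividing by the number of departures you actually saw. Then adjust the interval to τ/10 or less. The figure I gave comes from another cell type and its cause is unknown, so neurons could differ.

Repeat at several laser powers and with a hairpin that binds about tenfold more weakly. If only the mutation appreciably shortens visits and the anchor remains visible, you are watching unbinding.

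For the labelled fraction, switch to 100 nM ligand, image every 2 s for 5 min, and count transcripts with any stay of 8 s or longer, alongside a hairpin-free control. If you need an uninterrupted label, add hairpins.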